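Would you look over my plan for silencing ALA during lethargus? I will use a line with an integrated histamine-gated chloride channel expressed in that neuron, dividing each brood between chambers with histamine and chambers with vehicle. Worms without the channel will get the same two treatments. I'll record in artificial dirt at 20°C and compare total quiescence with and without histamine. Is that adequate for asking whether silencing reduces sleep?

Each brood is split between treatments, so your silenced worms and their controls have the same genetic background. Background becomes a problem when the *ceh-17(np1)* stock IB16 is compared with N2, because that stock's background hides a quiescence deficit until it is outcrossed. Your comparison is within a line, so you need no extra crosses.

Assign siblings randomly, verify that your histamine dose silences ALA, and run both treatments in every session. Film all of lethargus at 2-second intervals. Working blind to treatment, count movement of less than 1% of body size between images as quiescence, and add up the quiescent time for each animal.

Estimate the histamine effect with a confidence interval, treating worms as replicates and allowing for session. Do the same for worms lacking the channel, which will show whether histamine itself changes sleep. A greater drop in the channel line supports a role for ALA activity, while a tight interval around zero argues against a large effect on sleep amount. Go ahead with the totals as you planned.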